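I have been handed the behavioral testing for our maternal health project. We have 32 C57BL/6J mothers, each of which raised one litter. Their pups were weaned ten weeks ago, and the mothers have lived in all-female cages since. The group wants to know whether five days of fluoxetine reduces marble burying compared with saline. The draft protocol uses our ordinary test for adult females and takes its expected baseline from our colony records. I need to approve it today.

First I need to establish whether these mothers will be nursing, with pups beside them, on the test day. A lactating C57BL/6J dam with her litter buries only about one marble in 20, even in a new cage, which leaves a drug almost nothing to reduce. For such animals I would move the pups to another room, and I would not borrow a baseline or dose from nonlactating mice.

Our litters were weaned ten weeks ago. Lactation is long over and there are no pups to remove, so the ordinary protocol fits. Our adult female records are a reasonable basis for planning, with perhaps half the marbles buried.

I will randomize 16 mice to each treatment, which gives about 80% power for a difference of one standard deviation. Each mouse will acclimate alone on 5 cm of sawdust for 30 minutes and then have 20 minutes with 20 marbles. A blinded colleague will count those at least two-thirds covered. I will compare fluoxetine with the concurrent saline group and check activity and rotarod performance for sedation. I can approve the draft.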